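What does a blocker really subtract? In flowing blood, GsMTx-4 reduces clot volume, supposedly by inhibiting mechanically activated channels. However, it also hinders P2X1, a clot-promoting receptor, so the reduction overstates their role. Investigators get around this by disabling P2X1 before making the comparison.

The error can run the other way. Fucoidan blocks receptors through which macrophages swallow protein-coated particles, but can also stimulate uptake of uncoated ones by an unexplained route. Gain may cancel loss, leaving the receptors looking idle. In each case, a single number conceals two changes.

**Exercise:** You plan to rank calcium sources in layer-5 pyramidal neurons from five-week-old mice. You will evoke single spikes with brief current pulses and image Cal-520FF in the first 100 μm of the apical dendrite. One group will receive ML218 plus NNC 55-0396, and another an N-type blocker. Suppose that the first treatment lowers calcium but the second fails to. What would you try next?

**Solution:** The ranking treats each drug as removing one input while sparing the rest. If another input responds, its change is charged to the target.

The remaining inputs here all depend on the spike. Like fucoidan, N-type block can produce an offsetting gain, though its cause is known: BK potassium channels go unactivated, the spike widens, and other channels admit more calcium. The T-type pair resembles GsMTx-4, since it can lower the spike and probably adds a second loss. You could wrongly rank T-type as major and N-type as absent.

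These effects aren't found everywhere, so next record dendritic voltage at the imaging site under each treatment. If N-type block widens the spike early, borrow the clotting remedy: disable BK with 1 μM iberiotoxin, then add the blocker. With coupling, calcium should now fall, perhaps by a fifth. If the T-type pair lowers the spike, there is no identified second target to disable, so try a chemically unrelated blocker and leave the T-type share unresolved.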